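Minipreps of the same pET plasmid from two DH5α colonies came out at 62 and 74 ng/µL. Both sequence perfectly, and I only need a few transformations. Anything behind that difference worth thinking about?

No, that difference is ordinary prep-to-prep variation. Small differences in culture density, lysis or elution volume easily account for it, and both yields are normal for pET, which has a fairly low copy number.

Use either prep. About 1 µL is plenty for 50 µL of chemically competent cells, using BL21(DE3) or a similar T7 host if you want expression. Plate only around a tenth of the recovery so that you get separate colonies, and keep the remaining DNA at −20 °C.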